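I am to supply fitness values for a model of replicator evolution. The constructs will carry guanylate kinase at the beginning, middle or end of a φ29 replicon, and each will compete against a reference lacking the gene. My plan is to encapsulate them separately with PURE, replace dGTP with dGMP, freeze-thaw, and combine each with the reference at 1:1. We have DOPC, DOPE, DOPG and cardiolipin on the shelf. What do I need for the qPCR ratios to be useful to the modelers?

The reference needs the most thought. I would like to treat it as DNA that gets no dGTP, and alone it won't replicate. Beside producers in this membrane, though, it will be copied substantially. My ratios would understate what the kinase contributes, and the model would mistake a shared benefit for a weak gene. Nucleotide leakage is the likely route, although fusion or brief rupture could also do it.

So I will change the membrane before collecting anything, using DOPC/DOPE/DOPG/cardiolipin/cholesterol at 35/25/8.5/1.5/30 mol% for every construct. I'll coat the beads fresh for each session. That should give producers about twice the advantage over the reference in one round at 1:1, though the reference will still get some help.

For each template I'll divide final copies by starting copies, then divide the producer's fold amplification by the reference's. Incubating reference liposomes alone will show how much of their growth comes from neighbors. I will hand over ratios measured with cholesterol and ask for a model that lets nonproducers replicate when producers are present.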